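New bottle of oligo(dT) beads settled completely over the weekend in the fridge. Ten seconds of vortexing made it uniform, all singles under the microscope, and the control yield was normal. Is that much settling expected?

Yes, that is completely normal. Magnetic beads are much denser than their storage buffer and commonly settle within hours, so a fully settled bottle after a weekend is expected. Easy resuspension, single beads and a normal control yield show that yours are in good condition.

Carry on using them, mixing until uniform just before pipetting and again every minute or two when dispensing a series, so that each sample gets the same amount. Store the bottle upright at 2 to 8 °C to keep the beads covered, away from the back of the fridge where they could freeze.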